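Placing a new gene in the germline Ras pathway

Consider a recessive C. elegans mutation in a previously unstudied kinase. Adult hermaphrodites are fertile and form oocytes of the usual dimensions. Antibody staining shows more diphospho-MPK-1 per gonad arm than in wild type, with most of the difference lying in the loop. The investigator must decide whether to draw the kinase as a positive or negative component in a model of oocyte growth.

Assign the sign from crosses into sensitized backgrounds, supported by staining scored region by region. Total intensity merges zones with different functions. Small oocytes in activated Ras animals are ascribed to precocious MPK-1 activity in early pachytene, whereas activity in the loop alone is insufficient. Indeed, rskn-1 mutants gain loop signal while behaving genetically as though output had fallen: they suppress activated Ras and enhance weak mpk-1. That precedent rests on a single deletion and need not apply to every kinase.

Mark the genotypes with different antibodies, stain them in one tube, and image at a wild-type exposure. Record early pachytene, midpachytene, loop and proximal oocytes individually. Then combine the mutation with activated let-60 and, separately, with weak mpk-1, measuring oocytes at 20 and 25 °C. Draw a positive component if the Ras defect improves and the mpk-1 defect worsens, and a negative one for the converse. HTP-1 phosphorylation offers an independent check.

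Resemblance to lip-1 is no shortcut. Its germline effect differs between laboratories and must itself be established for the region and output concerned.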